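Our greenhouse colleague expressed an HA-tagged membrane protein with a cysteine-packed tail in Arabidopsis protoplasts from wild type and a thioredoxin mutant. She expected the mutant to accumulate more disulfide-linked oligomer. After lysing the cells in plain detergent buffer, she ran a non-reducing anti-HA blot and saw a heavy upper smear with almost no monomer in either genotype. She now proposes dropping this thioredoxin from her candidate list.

The candidate should stay for now. Wild type is already almost entirely oligomeric, so the mutant has no room to score higher. Extra disulfides between subunits that are already joined would add nothing to the smear. They should, however, make it harder to dissolve, and she can test that by titrating reductant into both genotypes.

She should begin with fresh protoplasts and a reductant-free lysis buffer containing N-ethylmaleimide, for example at 100 mM. Her original buffer allowed disulfides to form after lysis. If preventing this reveals a measurable mix of monomer and oligomer, non-reduced lanes will suffice.

Each lysate then goes into five SDS aliquots at final β-mercaptoethanol concentrations of 0, 1, 4, 10 and 30%. That range is a first guess, and the working dose must be found for her construct. She should resist stopping at 4%, since a tail like this may be only partly reduced by a standard loading buffer. Every tube needs equal protein concentration, equal exposure time and the same heating, say 98°C for ten minutes.

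A twelve-lane gel holds the ladder, the non-reduced pair, untransfected lysate without reductant as a diffusion barrier, and the four remaining pairs. Middle doses deserve those lanes more than replicates do. She should leave the wells attached during transfer and score each lane as oligomer/(monomer + dimer + oligomer).

The working dose is the one at which wild type clearly displays both monomer and oligomer. She should lock it in before testing independent transfections. A convincing outcome requires monomer to rise as oligomer falls, with the genotypes in the same order across informative doses. Pairs that are all oligomer or all monomer say nothing about the hypothesis, and the 30% lanes measure expression only if the smear has collapsed.

Greater persistence in the mutant would suggest heavier crosslinking, although it would not reveal how much protein is oligomeric in living protoplasts.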